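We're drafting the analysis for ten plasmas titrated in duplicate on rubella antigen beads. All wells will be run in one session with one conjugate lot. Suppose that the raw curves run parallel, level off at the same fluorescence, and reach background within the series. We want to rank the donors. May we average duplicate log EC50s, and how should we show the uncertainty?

Day-to-day drift would be most people's concern, but a single session removes it.

Your score does locate each curve by its own half-maximum, which hides any difference in amplitude. That matters when plasmas plateau orders of magnitude apart, as they inexplicably can on beads. EC50 then overrates the low curves, and a single-dilution signal or an area can reflect antibody level much better.

For information to be lost that way, however, the heights must differ. Yours coincide before any rescaling, so the donors differ by horizontal shifts, which is exactly what EC50 measures.

Go ahead and fit each duplicate series, average the two log EC50s, and back-transform to a geometric mean. Plot both replicates beside it, and treat donors whose separation is no larger than the replicate scatter as unresolved.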